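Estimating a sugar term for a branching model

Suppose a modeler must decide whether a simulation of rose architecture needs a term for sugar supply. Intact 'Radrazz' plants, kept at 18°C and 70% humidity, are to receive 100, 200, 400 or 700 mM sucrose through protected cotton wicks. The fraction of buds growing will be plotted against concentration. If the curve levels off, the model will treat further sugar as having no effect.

A plateau can be misleading when delivery is uncertain. Here the two highest doses fall in the range, from 300 mM upward, where evaporation causes crystals to form on protected wicks. The size of any resulting shortfall is unresolved, so no correction factor can be applied.

Keep wicks for the lower doses and give the higher ones through the rachis, the compound leaf's axis. Retain only the two innermost leaflets and plunge the cut tip directly into a supported 1.5 mL reservoir. Keep it immersed, shortening it by 0.5 cm midway through a two-week run. Each route requires its own mannitol control, for example 100 mM by wick and 300 mM by rachis, although these don't match every dose.

Include about 3% of the sucrose as ¹³C-sucrose, and test stems on days four and eight against water-fed plants on the corresponding route. The routes cannot be assumed equally efficient, so avoid pooling them into one concentration curve. Let an absent response shape the model only at doses with confirmed delivery.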